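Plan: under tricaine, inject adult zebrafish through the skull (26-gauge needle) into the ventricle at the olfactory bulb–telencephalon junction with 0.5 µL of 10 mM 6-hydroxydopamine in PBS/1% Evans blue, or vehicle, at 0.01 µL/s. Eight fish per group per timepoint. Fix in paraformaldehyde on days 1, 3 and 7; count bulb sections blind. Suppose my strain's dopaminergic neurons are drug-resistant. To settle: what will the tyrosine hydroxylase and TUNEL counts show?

My first concern is the injection itself. A 26-gauge needle is roughly 0.45 mm wide, comparable to an olfactory bulb, and 0.5 µL is appreciable for a brain of only several microlitres. Could the wound, fluid or dye kill bulb neurons regardless of the drug? To obscure the result, they would have to remove a substantial share of the dopaminergic cells. Those lie mainly in the outer, glomerular region, while the needle targets the ventricle behind the bulb, and delivery takes 50 seconds. I would expect mostly local damage near the track. Vehicle fish receive the same needle, volume and dye, so this raises the background without creating a drug effect.

Next I wonder whether 6-hydroxydopamine could kill other cells. It oxidises readily in PBS, producing peroxide and quinones that need no transporter to do harm. The dose is 5 nmol, briefly concentrated near the tip and then diluted and cleared. A small local excess of TUNEL labelling is plausible, but widespread killing would require sustained exposure through the bulb, which seems less likely. Oxidation also means that a stale solution could mimic resistance, so I would prepare it fresh and confirm its activity in a susceptible strain.

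If the neurons are resistant, I expect tyrosine hydroxylase-positive cell counts to be about the same in drug and vehicle fish on days 1, 3 and 7, without the early drop expected in susceptible fish. TUNEL counts should be low and broadly similar between groups, with some labelling near the injection site on day 1, perhaps persisting on day 3 and fading by day 7. Cells positive for both markers should be rare in both groups. Days 1 and 3 are the most informative, because by day 7 dead cells may have been cleared and recovery begun.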